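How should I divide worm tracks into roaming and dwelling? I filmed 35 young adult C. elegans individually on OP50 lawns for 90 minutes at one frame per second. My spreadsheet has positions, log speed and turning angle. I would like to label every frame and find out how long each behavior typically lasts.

Best answer: Use a hidden Markov model, but replace the default Gaussian emissions with Student's t. Log speed still contains outliers, and a Gaussian finds one odd frame so persuasive that minute-long bouts can crumble into seconds.

Swap your angle column, which is unreliable in slow worms and mainly records backing up, for a flag: r = 1 when consecutive velocities have a negative dot product. Add acceleration, |v₂−v₁|/Δt, or |v₂+v₁|/Δt when flagged, since it tracks speed during dwelling. Let x hold asinh(value/noise) for speed and acceleration, measuring noise on an immobilized worm.

Give each state a mean μ and reversal probability p, with one shared covariance C. Score frames by pʳ(1−p)¹⁻ʳ(1+q/5)^(−3.5), where q = (x−μ)ᵀ(0.6C)⁻¹(x−μ).

Hold the switching probability at Δt/τ, trying τ = 86,400 s. Start from two copies of a one-state fit with slightly different speeds, then alternate forward-backward and weighted moment updates until convergence. Free the covariances and transitions for one last pass, including each state's factor |0.6C|^(−1/2).

Shuffled frames should yield almost no switching. Report τ, since changing it can shift durations severalfold.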